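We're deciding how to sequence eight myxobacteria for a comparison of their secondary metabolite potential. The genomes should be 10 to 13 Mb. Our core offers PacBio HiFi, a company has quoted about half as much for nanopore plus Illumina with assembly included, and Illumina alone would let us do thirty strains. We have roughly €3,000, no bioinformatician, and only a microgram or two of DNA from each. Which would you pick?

I'd take the nanopore plus Illumina offer, provided the company assembles the long reads first and uses Illumina only for polishing. That should give you closed or nearly closed genomes, accurate enough for comparing gene clusters, and having the assembly done matters when you have no bioinformatician.

Before ordering, ask for R10.4.1 flow cells with super-accuracy basecalling, at least 50× from each platform (about 650 Mb per strain), and a read N50 above 10 to 15 kb. Flye or Autocycler would be a good assembler. Avoid short-read-first assembly, as in default Unicycler or hybrid SPAdes, which can break or collapse repetitive polyketide synthase and nonribosomal peptide synthetase genes. Above about 70% GC, which some myxobacteria reach, it may also lose whole clusters that Illumina covers poorly, though this varies between labs. Check that the quote covers 13 Mb genomes, includes the raw reads, and says who pays for failed libraries.

One to two micrograms is usually enough for both libraries, but confirm their minimum. Measure it by Qubit, since NanoDrop often overestimates, and check that most is above 20 kb. Myxobacterial polysaccharide can spoil a run, so look for a 260/230 near 2. If the DNA is doubtful, send two strains first.

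HiFi is the better choice if all eight fit your budget and the core will assemble them. At 30× or more it needs no Illumina polishing, and low-input preparations suit scarce DNA. I'd use Illumina alone only to screen thirty strains for a shortlist, because large clusters split across contigs and distort the counts.

When the assemblies arrive, run all eight through the antiSMASH web server with the same settings, then group the clusters into families with BiG-SCAPE. Clusters flagged as lying on a contig edge may be incomplete, so check those before calling a difference between strains. If a cluster you care about seems absent, ask the company to check by mapping that strain's raw long reads to a genome that has it. Keep the spare money for resequencing any that don't close.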